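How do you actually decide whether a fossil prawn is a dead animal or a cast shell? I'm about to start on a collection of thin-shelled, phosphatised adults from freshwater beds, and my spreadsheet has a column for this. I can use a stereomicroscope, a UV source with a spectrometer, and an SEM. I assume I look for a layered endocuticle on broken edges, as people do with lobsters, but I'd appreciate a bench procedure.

Base that column on muscle. A thin-shelled prawn's cast shell can keep its layered endocuticle, even the fine innermost layers, and something that occurs in both casts and corpses can't identify either just by being there. The evidence is qualitative and comes from one freshwater species, but unless layering has been validated for yours, you risk recording moults as deaths.

Here is a practical routine, though its error rate is unknown.

1. Make sure muscle is routinely preserved in your beds. Otherwise an empty shell doesn't point to moulting.

2. Go over each fossil for muscle in ordinary light, then under 365 nm UV. The UV helps faint moults stand out, but it lights up both tissues.

3. Separate the tissues by their emission spectra. Illuminate at 365 nm, put a 410 nm long-pass filter in front of the detector, and sample spots of roughly 1 mm². Divide each spectrum by its maximum and compare it with known muscle and cuticle from your deposit. Phosphatised muscle can show an additional broad band at 500–700 nm.

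4. Take a missing carapace as support for a moult only if the rest is articulated and the sediment indicates calm water and quick covering. Corpses left exposed can lose theirs, while casts can keep theirs.

5. Enter "carcass" for body muscle and "probable moult" for cuticle alone. The second call is weaker because muscle can rot or fail to mineralise. Don't assign ambiguous fossils.

If you still need the layering, test it. Take three to five carcasses with muscle and an equal number of clear moults, matched for size and bed. Image existing breaks at the same body positions in the SEM, and have someone score the inner layers without knowing the groups. Should only the moults consistently lack them, use that as support and confirm it on further specimens or flat sections. With any other outcome, or no independently identified groups, enter "indeterminate" wherever layering is all you have.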